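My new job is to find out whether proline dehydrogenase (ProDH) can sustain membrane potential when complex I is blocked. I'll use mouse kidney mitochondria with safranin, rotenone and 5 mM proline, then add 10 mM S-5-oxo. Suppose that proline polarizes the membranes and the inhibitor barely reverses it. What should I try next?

Before hunting for another pathway, I should ask what would show that I had blocked this one. Adding an inhibitor doesn't establish inhibition. A compound can work in one organ and fail in another, leaving its target active while appearing to eliminate it.

With only S-5-oxo to go on, I could credit some other electron source for a potential that ProDH was maintaining all along. Indeed, 10 mM inhibits proline-driven respiration in mouse liver mitochondria yet essentially spares kidney. The reason is unknown, and potential might register a weak effect that respiration misses, but a poor response wouldn't rule out ProDH.

Tetrahydro-2-furoic acid (THFA) works in both tissues, so I'll try it at 2, 5 and 10 mM, keeping proline fixed because they compete. I'll also check that polarization survives atpenin A5 and collapses with myxothiazol. If it does, and THFA reduces it, I'll assign it to ProDH.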